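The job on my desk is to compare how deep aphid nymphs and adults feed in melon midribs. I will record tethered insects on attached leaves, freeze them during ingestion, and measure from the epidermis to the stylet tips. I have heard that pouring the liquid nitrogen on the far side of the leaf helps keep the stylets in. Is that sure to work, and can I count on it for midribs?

Yes, it gives usable samples from partly dissected melon midribs. It will not work on every insect, though. The reported benefit is that stylets stay put more often than under a direct pour, with something like one freeze in two or three succeeding. Each lost set of stylets is a depth I cannot measure, so aiming at the aphid has little to recommend it.

The benefit might come from sparing the insect the force of the stream, or from freezing the leaf around the stylets first. I do the same thing in either case. I fasten leaf and wire to one holder, turn the aphid to the underside, and pour on top. I also process leaves whose aphid is gone, because bodies apparently tend to come away even from well-embedded stylets.

I have no separate yield for nymphs, so I will tally the two ages apart and adjust. To get ten depths for each, I will begin with 20 to 30 far-side freezes per age group, plus several for dissection losses.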